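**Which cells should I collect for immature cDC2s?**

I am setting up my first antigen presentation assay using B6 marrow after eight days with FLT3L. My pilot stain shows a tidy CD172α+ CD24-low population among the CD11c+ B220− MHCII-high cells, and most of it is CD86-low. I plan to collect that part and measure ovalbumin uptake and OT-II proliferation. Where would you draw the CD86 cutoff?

Taking CD86-low cells is common, but wherever you draw the line, it enriches DC precursors along with your immature cDC2s. These precursors can already fill half the parent gate. They soak up ovalbumin and stimulate naive T cells badly, so you would overestimate uptake and underestimate priming per cell. Removing monocytes is no guarantee, since they descend from common DC progenitors and pre-cDCs.

What you want is **CD115− CX3CR1− CD83−**. Keep everything cold, as CD115 is labile, and gate live singlets through to your tidy population. Display CD115 versus CX3CR1 and set the quadrants from fluorescence-minus-one tubes. Take the double negatives, and only then use CD83 to separate immature cells from the positive, mature ones. Save the double-positive precursors to run alongside.

Your immature cDC2s should give strong OT-II proliferation with fairly unimpressive uptake, so don't discard them for looking dim. Count the subsets in a pilot before booking the sorter, because that estimate of half comes from a single lab.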